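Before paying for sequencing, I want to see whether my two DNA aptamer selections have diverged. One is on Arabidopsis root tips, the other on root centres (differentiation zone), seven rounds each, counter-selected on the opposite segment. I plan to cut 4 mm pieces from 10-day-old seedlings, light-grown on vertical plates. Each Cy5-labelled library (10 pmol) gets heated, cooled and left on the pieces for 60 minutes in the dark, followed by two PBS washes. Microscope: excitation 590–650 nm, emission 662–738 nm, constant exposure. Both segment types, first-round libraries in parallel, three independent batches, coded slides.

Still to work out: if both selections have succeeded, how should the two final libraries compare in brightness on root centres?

Your filters will collect some light from the root itself. Light-grown Arabidopsis roots can develop chloroplasts in their older tissue, and chlorophyll absorbs within your excitation band and emits around 680 nm. That could mislead a comparison of centres with tips. Here, though, both libraries go on the same kind of segment, so autofluorescence adds about the same background to each and cannot systematically reverse their order. To hide the difference, its variation between pieces would have to rival the bound Cy5 signal. Roots contain far less chlorophyll than leaves, mostly in their inner tissues, so I would expect some loss of contrast at most. Take the pieces from a consistent position, and include a few without DNA if you want to quote background-corrected ratios.

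Cut ends and damaged cells can also retain DNA regardless of sequence. They could dominate a whole-piece average, but the effect is local and shared by both libraries. Measuring the intact surface away from the cuts avoids most of it, and your first-round libraries show how much signal to expect from tissue background and largely nonspecific sticking together.

If both selections have succeeded, the final centre-selected library should be clearly brighter on root centres than the final tip-selected library. It should also exceed its own first-round pool. The tip library, having been counter-selected against centres, should sit near the first-round level or below it, although it need not be black. The order should reverse on tips, and that reversal is your best evidence of divergence, because a library that was simply stickier or better labelled would be brighter on both. Seeing it across your three batches would justify paying for sequencing.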